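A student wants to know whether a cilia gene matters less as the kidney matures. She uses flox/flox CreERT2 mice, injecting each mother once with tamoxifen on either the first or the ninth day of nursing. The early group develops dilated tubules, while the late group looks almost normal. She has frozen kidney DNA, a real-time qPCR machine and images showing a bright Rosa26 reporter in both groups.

**1. Ordinarily, equal doses and bright reporters are taken to mean equal knockout, although neither measures the target. How could that mislead her?**

With tamoxifen delivered in milk, measured deletion can drop from tens of percent in newborns to around 1% after a week, far faster than growth predicts. Her healthy kidneys may simply contain few mutant cells. Evidence across genes is thin, so she must measure her own locus for both days.

**2. Can qPCR of the floxed segment settle it?**

It cannot do so alone. Deletion in percent equals 100 × (1 − R/R0), with R the ratio of copies inside and outside the segment and R0 the wild-type ratio. A 1% loss shifts the threshold by about 0.015 cycles, well within noise. Excised DNA surviving as circles can also conceal deletion.

**3. What should she add?**

At both ages, she should amplify across the recombined junction, using known mixtures extending below 1% as standards and uninduced DNA for background. She can credit maturation only if deletion proves comparable.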